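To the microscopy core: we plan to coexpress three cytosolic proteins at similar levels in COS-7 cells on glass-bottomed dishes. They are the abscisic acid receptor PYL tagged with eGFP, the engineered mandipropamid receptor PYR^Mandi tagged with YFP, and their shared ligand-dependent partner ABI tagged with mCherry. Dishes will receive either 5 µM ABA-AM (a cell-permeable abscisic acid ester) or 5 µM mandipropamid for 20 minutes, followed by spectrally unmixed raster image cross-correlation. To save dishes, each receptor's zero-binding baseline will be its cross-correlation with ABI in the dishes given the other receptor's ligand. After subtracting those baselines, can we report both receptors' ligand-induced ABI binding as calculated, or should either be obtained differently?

Your subtraction works if each receptor stays unbound in the other's ligand, and that needs judging separately in each direction. Mandipropamid is structurally unrelated to abscisic acid, and its recognition required a remodelled binding pocket. Ordinary PYL lacks those substitutions, so there is little reason to expect it to recruit ABI at 5 µM. The mandipropamid dishes should give a reasonable PYL baseline.

The reverse is less secure. PYR^Mandi was built from an abscisic acid receptor, and although its mutations greatly weaken that response, the dose inside your cells is not necessarily 5 µM. ABA-AM crosses the membrane and is cleaved to a charged acid that leaves slowly. The medium is an effectively unlimited reservoir, so over 20 minutes the acid could accumulate well above the applied concentration. ABI also stabilises the closed, ligand-bound receptor, allowing weak recognition to yield appreciable complex. If this produced a fifth of the mandipropamid response, your subtraction would understate PYR^Mandi binding by a fifth, with nothing in the design to reveal it.

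Competition for ABI offers only partial protection. At similar expression levels, activated PYL could take much of the pool, but cells with excess ABI would leave some free. Competition could also suppress ligand-independent binding, although that should be small for PYL and so have little effect on its baseline.

The optical concerns are more ordinary. eGFP and YFP overlap heavily, but unmixing mainly adds noise and affects their correlation with each other more than either one's correlation with mCherry. Dark mCherry and imperfect overlap of detection volumes reduce amplitudes across all dishes, without making either baseline specifically unsuitable.

Report PYL binding as calculated, but obtain the PYR^Mandi baseline from vehicle-only dishes expressing the same three proteins, and subtract that from its mandipropamid value. I am fairly confident in the PYL baseline. Activation of PYR^Mandi by ABA-AM is an unproven risk, but plausible enough that those dishes should not define its zero.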